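"The cell doesn't need this protein" is a tempting conclusion when a truncation mutant grows normally and its remaining peptide tests inactive. But if the tested peptide carried a tag, the tag may have disabled it, possibly through misfolding, while the mutant's untagged peptide still works.

In NMR, a label intended as an inert reference can restrain a protein's swinging arm, probably by settling onto the protein's surface, and so distort estimated distances. In each case, the version prepared for measurement is an unfaithful substitute.

Exercise

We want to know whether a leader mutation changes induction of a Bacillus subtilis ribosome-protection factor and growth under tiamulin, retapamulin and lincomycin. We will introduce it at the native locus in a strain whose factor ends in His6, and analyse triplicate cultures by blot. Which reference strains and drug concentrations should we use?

Solution

Our measurable version also carries extra residues, which can disturb a working surface. As with the peptide, their effect could be blamed on the mutation. This tag can leave tiamulin resistance whole while reducing resistance to the related retapamulin eightfold, so the mutant could look falsely defective beside wild type. The tagged end's contact with the ribosome may be involved, but nobody knows why the drugs differ.

First obtain minimum inhibitory concentrations of every drug for the untagged parent, unmutated tagged strain and knockout in parallel. A partly impaired reporter will serve if it remains much better protected than the knockout throughout. Derive the doses from that tagged strain's values, use it as the mutant's reference, and report the tag's cost drug by drug.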